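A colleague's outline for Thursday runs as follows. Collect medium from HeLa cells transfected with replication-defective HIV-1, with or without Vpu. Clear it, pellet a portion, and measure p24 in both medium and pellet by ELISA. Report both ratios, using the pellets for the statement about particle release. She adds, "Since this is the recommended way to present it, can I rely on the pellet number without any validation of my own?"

Keep both measurements, but validate them, because results differ between labs. Medium gives roughly 5–8-fold in this system and pellets can give around 20-fold. That might reflect less pelletable p24 under restriction, but it might come from uneven transfection or losing part of a tiny pellet. Save the liquid above each pellet, assay it with input and pellet in matched buffer, and confirm that the parts sum to the input. Compare total production using cell-associated p24. Then call the medium value supernatant antigen and, if the ratios disagree, present both with recovery.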